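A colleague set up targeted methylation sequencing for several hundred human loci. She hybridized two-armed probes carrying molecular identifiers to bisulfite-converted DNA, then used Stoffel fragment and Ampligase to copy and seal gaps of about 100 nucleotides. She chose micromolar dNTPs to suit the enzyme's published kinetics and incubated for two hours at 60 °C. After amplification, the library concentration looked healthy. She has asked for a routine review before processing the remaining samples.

The library concentration does not show that capture worked, because empty circles amplify too. My main concern is the dNTP level. In this kind of inversion probe capture, correct circles compete with empty and chimeric products, and more nucleotide can give fewer inserts. The reason is uncertain, but Km is a poor guide. Short, hot fills also tend to lower the insert fraction.

Low concentrations supply enough material. Maximum demand is genome copies × targets × gap length, or about 2.5 fmol for 100 ng of human DNA and 500 targets. A 25 µL reaction at 5 nM holds 125 fmol.

I recommend the following changes.

1. Favor arms near 28 nucleotides with low GC content and few CpGs, and replace CpG-dense targets where possible.
2. Combine 100 ng of DNA with 25 pM of each probe. Expect very few usable targets from 10 ng.
3. Denature, then hybridize for one hour at 54 °C and one at 50 °C.
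4. Add preheated fill mix to give 25 µL with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzyme and additive amounts are workable but unoptimized.
5. Incubate for 16 hours at 50 °C.
6. Before committing samples, run the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C, since the best concentration can shift with temperature.
7. Sequence these libraries. Count reads with inserts, empty reads with under five bases between arms, and unrelated reads, and look for arms from different probes. Among conditions with high insert fractions, keep the one covering the most targets.
8. Collapse reads by identifier and compare methylation with an independent assay.

The evidence is thin and other labs report mixed results, so her own pilot should decide. She should titrate again if the enzyme, gap length or DNA treatment changes. Only about half of an unbalanced panel may reach 20 reads. If every locus matters or DNA is scarce, she should consider multiplex amplicon sequencing.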